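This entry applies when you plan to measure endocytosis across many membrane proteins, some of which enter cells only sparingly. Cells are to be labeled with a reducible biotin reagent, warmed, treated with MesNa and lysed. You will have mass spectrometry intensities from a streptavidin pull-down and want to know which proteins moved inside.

**Problem:** Uptake comes out too high, particularly for proteins that barely internalize.

**Cause:** Some biotin stays uncleaved on the surface and is captured with the internal pool. Nobody knows why it escapes, and laboratories see different amounts.

**Diagnosis:** Measure your own by flow cytometry of fixed, permeabilized cells stained with fluorescent streptavidin. Remove unlabeled background and normalize to cold, unstripped cells. Stripped cells that were never warmed give r. Warmed, stripped cells minus r give uptake, f. Surface label contributes r(1 − f) / [f + r(1 − f)] of the signal.

**Remedy:** After stripping and quenching, give intact cells 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA for 30 minutes at 0–4 °C. Wash extensively, then lyse without reductant. Check that background decreases and corrected uptake is preserved.

**If background persists:** Check for cell damage or unintended warming.

**Action:** Always subtract peptide areas from a matching never-warmed, stripped sample, and distrust hits close to it. Add the streptavidin step unless contamination is negligible even for your weakest internalizers.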